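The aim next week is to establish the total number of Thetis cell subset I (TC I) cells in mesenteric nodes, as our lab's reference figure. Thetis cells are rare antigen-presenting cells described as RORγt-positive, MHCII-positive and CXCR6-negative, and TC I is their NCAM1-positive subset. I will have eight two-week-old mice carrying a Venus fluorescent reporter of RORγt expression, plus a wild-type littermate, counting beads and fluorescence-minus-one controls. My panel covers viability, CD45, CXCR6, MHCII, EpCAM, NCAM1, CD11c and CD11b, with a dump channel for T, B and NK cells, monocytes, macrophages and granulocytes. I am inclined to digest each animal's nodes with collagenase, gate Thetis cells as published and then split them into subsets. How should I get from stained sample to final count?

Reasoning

The arithmetic is simple: TC I events divided by bead events, multiplied by beads added, and divided by the fraction of the nodes stained. Rarity is manageable, since 100 events give about 10% counting error per mouse, and averaging eight mice shrinks that further. What concerns me more is whether every TC I cell reaches the gate.

The published gate requires RORγt, but a transcription factor that establishes a lineage need not stay on as its cells mature. At two weeks, these cells are still differentiating. Venus reports recent expression, so if transcription falls, fluorescence follows as the protein decays or is diluted. A cell could keep NCAM1 and MHCII yet be discarded before subsetting begins. Beads cannot correct that loss, and the wild-type littermate only shows where background ends. The result could be a very reproducible undercount.

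Could I identify TC I without Venus first? NK cells can carry NCAM1, but the dump removes them, while CXCR6 excludes most ILC3s and CD45 excludes neural and stromal cells. Conventional dendritic cells are mostly NCAM1-negative and CD11c-high. Contamination therefore looks controllable, with Venus-positive TC I showing where the population sits on the other markers.

That puts weight on NCAM1, which proteases in collagenase preparations can trim. However, skipping digestion would leave antigen-presenting cells trapped in tissue, and a standard gentle digest should leave a resolvable population, so I would keep it.

I would digest as planned, add beads, and gate live, single, CD45-positive, dump-negative, CXCR6-negative, MHCII-positive cells without requiring Venus. Then select the NCAM1-positive cluster matching reporter-positive TC I in EpCAM, CD11c and CD11b, and inspect Venus last. Report the mean and spread per mouse, with Venus-positive and Venus-negative contributions shown separately. I think undercounting by the reporter is a substantial risk, though its size is uncertain. If the negative fraction is appreciable, sort it and confirm TC I transcripts, including Aire, before adopting the sum as your reference.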